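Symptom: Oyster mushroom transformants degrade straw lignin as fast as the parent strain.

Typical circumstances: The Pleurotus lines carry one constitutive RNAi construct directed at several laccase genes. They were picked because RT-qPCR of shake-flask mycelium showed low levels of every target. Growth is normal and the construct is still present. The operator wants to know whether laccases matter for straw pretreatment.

Possible cause: Some targets may not be silenced on straw. Knockdown can change with growth conditions, and a gene that is low in flasks may match or surpass the parent elsewhere. How often this affects mushrooms is uncertain.

Remedy: Repeat the selection on straw itself.

1. Follow the parent on straw to find early and late sampling times covering each laccase's induction.
2. Sample all candidates, the parent and an empty-vector control at those times, from at least three bags each.
3. Assay every laccase individually, including untargeted ones, with primers outside the construct.
4. Subtract the mean Cq of stable fungal references from each target Cq. Subtract the corresponding value for the parent on straw of the same age to get ΔΔCq. At efficiencies near 100%, relative expression is 2^(−ΔΔCq).
5. Choose lines gene by gene, paying attention to abundant transcripts.

Confirmation: Recheck transcripts and total laccase activity while measuring lignin loss, and require agreement between independent lines. If a gene always escapes, redesign the construct or exclude that gene from your conclusion.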